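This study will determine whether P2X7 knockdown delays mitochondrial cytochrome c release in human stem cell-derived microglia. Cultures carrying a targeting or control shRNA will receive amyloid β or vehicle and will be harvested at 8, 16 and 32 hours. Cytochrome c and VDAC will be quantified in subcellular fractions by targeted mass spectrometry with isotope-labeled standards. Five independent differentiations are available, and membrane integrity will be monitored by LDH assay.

Cytochrome c that has left mitochondria can also leave the cell in microvesicles, so even a precise cytosolic measurement can understate release. Loading appears to depend on P2X7, which could make the two cytosolic time courses converge or cross.

The primary outcome will therefore be mitochondrial loss. We will titrate digitonin for each line, confirm that treatment does not alter VDAC, and define m as mitochondrial cytochrome c divided by VDAC. At each harvest, L = 100 × (1 − m_amyloid/m_vehicle) will use that line's own time-matched control. We will report L(control shRNA) − L(knockdown) in percentage points, with confidence intervals across differentiations.

Since export is not firmly established, all media will be processed whatever their LDH values. Cells recovered at 800 × g for 10 minutes at 4°C will rejoin the harvest. Vesicles pelleted at 10,000 × g for 30 minutes will be assayed for cytochrome c and mitochondrial contamination.

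If cytosolic and vesicular gains per cell fall short of the mitochondrial loss, we will assay the remaining medium and label L net depletion.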